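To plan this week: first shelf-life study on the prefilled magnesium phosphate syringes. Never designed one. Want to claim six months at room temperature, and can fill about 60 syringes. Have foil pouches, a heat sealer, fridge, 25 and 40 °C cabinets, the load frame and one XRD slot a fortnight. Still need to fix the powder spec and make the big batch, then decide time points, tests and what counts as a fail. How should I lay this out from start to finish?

I'll base the claim on 26 weeks at 25 °C, with the fridge as fallback. The 40 °C arm is only an early warning, since heat can drive off ammonia and change how the paste fails.

This week I'll fix the powder spec around my best batch (phase purity, median size within 10%, drying procedure), trial the tests and book XRD. If extrusion needs easing, I'll blend about a quarter fines into coarse powder, since milling it all fine can make a glycerol paste set to dittmarite instead of struvite. Then I'll make one batch with dry glycerol, cap and pouch each syringe, and randomise all 60:

- Six give the baseline.
- Twenty-four go at 25 °C, for weeks 4, 12, 20 and 26.
- Twelve go at 40 °C, for weeks 4 and 12.
- Twelve go in the fridge, for weeks 12 and 26.
- Six stay at 25 °C as spares.

At each pull I'll check mass and appearance, then measure extrusion at fixed speed and temperature. The extruded paste supplies setting tests, compression cylinders and XRD, both uncured and after a fixed cure.

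Before starting, I'll define failure as any of these:

- Extrusion force rises over 25% or exceeds 100 N.
- Strength falls over 20%, or setting time shifts over 25%.
- Lumps, separation, pouch swelling or new phases appear.

The claim holds if every 25 °C pull passes, provisionally until a second batch agrees. Moisture is the main threat, so I'll dye-test trial seals before filling.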